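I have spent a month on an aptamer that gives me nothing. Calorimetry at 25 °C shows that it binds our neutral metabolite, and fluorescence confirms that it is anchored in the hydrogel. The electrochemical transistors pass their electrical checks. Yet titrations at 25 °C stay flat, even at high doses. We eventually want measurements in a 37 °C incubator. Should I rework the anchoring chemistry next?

Vary the temperature before rebuilding anything. A neutral target registers by reshaping the charged DNA, and at 25 °C your aptamer may already sit in its binding shape. Warmer or cooler conditions can change that and uncover a signal of either sign.

Run triplicate dose series at 18, 21, 25, 30, 35 and 37 °C in your intended medium, with settled baselines and a nonbinding control. Recovery is not guaranteed, but if 37 °C gives a reproducible, dose-dependent rise or fall, calibrate there. Abandon the sequence only if all workable temperatures stay flat.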